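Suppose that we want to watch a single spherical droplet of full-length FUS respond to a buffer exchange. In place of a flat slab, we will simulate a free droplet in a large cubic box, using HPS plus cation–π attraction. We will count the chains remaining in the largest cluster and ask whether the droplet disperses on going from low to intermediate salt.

Ordinarily one would weaken the default electrostatics, but they contribute no detectable stability as judged by this model's critical temperature, Tc.

Cluster counts reflect coexistence, which requires T < Tc. In turn, Tc follows from U = U_HPS + U_cation–π + χU_DH, where χ weights the screened Coulomb energy. Mimicking real FUS dissolution therefore calls for Tc to fall with χ. Yet Tc(0) statistically equals Tc(1), and Tc(2) is barely different, whereas Tc(4) ≈ 1.04 Tc(1).

Finite droplets may melt earlier than slabs, so start at the empirical χ = 4 with screening unchanged, confirm that the droplet persists, and then lower χ.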